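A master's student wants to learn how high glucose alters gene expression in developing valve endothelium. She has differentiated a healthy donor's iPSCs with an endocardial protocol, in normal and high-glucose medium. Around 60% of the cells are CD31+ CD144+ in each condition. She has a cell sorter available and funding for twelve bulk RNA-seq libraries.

Question 1. Which cells should she sequence, and why?

Answer. She should sequence the LEPR+ CLDN5− subset of her endothelial cells. The whole CD31+ CD144+ population includes vascular endothelium, and equal totals in the two media do not mean equal compositions. A bulk value is roughly (1 − f)E + fV, where f is the vascular proportion and E and V are endocardial and vascular expression. A glucose effect on f could therefore pass for an effect within valve cells. CLDN5 identifies the vascular cells to remove, while LEPR covers both chamber and valve endocardium. The familiar marker NPR3 would defeat her purpose, because valve endothelium lacks it.

Question 2. How should she carry out the collection?

Answer. She first tests antibodies to extracellular epitopes on unfixed cells. Known vascular cells must stain for CLDN5, since many antibodies target its internal tail and cannot reach it in living cells. She then stains her cultures with a viability dye and for CD144, LEPR and CLDN5, keeping CD31 until she knows it is redundant. After gating live singlets and CD144+ cells, she uses fluorescence-minus-one tubes to divide the LEPR versus CLDN5 plot. She collects LEPR+ CLDN5− cells, banks CLDN5+ cells for comparison and measures f for every batch and medium. Should LEPR stain weakly, she can collect CD144+ CLDN5− cells and test for LEPR enrichment afterwards.

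Question 3. What must she check, and what may she claim?

Answer. The sort has not been established across lines, so she needs a pilot with qPCR. Both fractions should contain CDH5. Her target should be richer in LEPR, ADGRG6, ART4 and TMEM108, and poorer in CLDN5, PDGFB, A2M and PREX2. Low NPR3 is no reason to reject it. If the fractions look alike, she should search human fetal single-cell data for alternative surface markers, examining valve, chamber and vascular clusters individually. Success gives her fetal-like, endocardial-enriched cells. Calling them valve cells requires benchmarking against primary ones.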